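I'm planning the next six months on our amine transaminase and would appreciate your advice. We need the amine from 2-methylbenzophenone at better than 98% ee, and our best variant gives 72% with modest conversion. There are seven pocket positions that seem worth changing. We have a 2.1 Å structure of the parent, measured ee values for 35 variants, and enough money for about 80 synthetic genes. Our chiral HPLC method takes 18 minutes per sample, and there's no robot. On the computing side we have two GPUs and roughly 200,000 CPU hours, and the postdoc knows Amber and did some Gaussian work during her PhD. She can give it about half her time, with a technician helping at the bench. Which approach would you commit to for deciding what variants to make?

I'd commit to three rounds of structure-guided combinatorial design, with a simple regression on your measurements choosing each next set. Going from 72% to 98% ee requires about 1.6 kcal/mol more discrimination, and the individual steps will be smaller than the usual errors of MD or QM/MM rankings. Your HPLC can measure 80 variants in 24 hours, so genes are the tighter constraint.

Spend the first month docking both enantiomers of the external aldimine into the dimer, parameterising them with Gaussian and Amber. Run perhaps five 20 ns replicates per enantiomer for the parent and a dozen variants spanning your ee range. Use the proportion of reactive poses as a filter only if it tracks the measurements. With two aryl rings on the reacting carbon, pose counts may miss clashes and conjugation effects that arise only in the transition state, which longer runs wouldn't fix. If it doesn't track, use the models only to choose two or three substitutions per position, aiming to accommodate the tolyl ring in one pocket and exclude it from the other.

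In months two and three, order about 35 genes on your best background, each with two or three changes and each substitution appearing at least four times. Fit ridge regressions to the log enantiomer ratio and to activity, including your existing variants where conditions match. Spend 25 genes on the best predicted combinations in month four, then the last 20 on refinements and second-shell changes. Keep month six for confirmation and scale-up.

Screen duplicate lysates in deep-well plates, starting around 5 mM ketone, 1 mM PLP and 10 to 20% DMSO, with your best variant on every plate. Check early whether more enzyme raises final conversion. If it doesn't, suspect equilibrium and increase the donor, typically to 0.5 to 1 M isopropylamine if tolerated.

Rosetta design would be the better opening if your 35 variants barely cover the pocket and most changes kill activity. If round two stalls below 90%, switch to small degenerate libraries at the two most influential positions, prescreened for activity with ortho-xylylenediamine, or spend the remaining genes on homologues that accept bulky ketones.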